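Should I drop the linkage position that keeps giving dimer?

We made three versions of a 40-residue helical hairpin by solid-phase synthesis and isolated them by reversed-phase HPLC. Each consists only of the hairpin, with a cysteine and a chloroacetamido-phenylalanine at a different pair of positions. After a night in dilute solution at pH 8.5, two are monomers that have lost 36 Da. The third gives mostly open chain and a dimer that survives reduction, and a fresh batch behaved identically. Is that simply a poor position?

Dimers like this form when a cysteine reaches the electrophile on another chain before it finds its own, often because the intended partners are badly aligned. With this amino acid, good sites can also oligomerize when a protein is His-tagged and purified on nickel, and such constructs deserve a tag-free retest. Your bare synthetic hairpins have met neither a tag nor nickel resin, so that explanation does not apply. They have also had time to close at a suitable pH. Take the result at face value, drop the third position, and continue with the other two.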